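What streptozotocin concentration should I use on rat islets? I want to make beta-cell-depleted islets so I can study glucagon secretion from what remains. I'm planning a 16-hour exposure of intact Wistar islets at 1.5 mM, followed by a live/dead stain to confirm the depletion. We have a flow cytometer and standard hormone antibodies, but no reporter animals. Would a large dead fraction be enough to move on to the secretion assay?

A large dead fraction could mean you have also killed the alpha cells you want to study. You need to know how many cells of each kind remain alive.

In intact male C57BL/6 mouse islets kept in 11 mM glucose and 10% serum, 16 hours at 1 mM selectively reduces beta cells, but 1.5 mM kills nearly all cells. Entry through GLUT2 does not guarantee selectivity at every dose. Those concentrations may not carry over to rats, so find your own window:

1. Divide size-matched islets equally among vehicle and 0.5, 1 and 1.5 mM streptozotocin. Dissolve it at the last moment and treat for 16 hours.
2. Harvest the islets and anything shed into the medium, then disperse them. Keep them intact until treatment is over, as dispersed cells might respond differently.
3. Apply a fixable viability dye, then fix, permeabilise and stain for insulin and glucagon. Check that vehicle cells separate cleanly and heat-killed cells land in the dead gate.
4. Add a known quantity of counting beads before acquisition. Count living beta cells and living non-beta cells, noting the glucagon-positive subset. Leave dead cells untyped, since their markers may be unreliable. Injury can also weaken insulin staining in living cells, so inspect that gate at each dose.
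5. Convert events to cell numbers by multiplying by beads added over beads detected. For each population, survival is the treated number divided by the vehicle number. Repeat across preparations.

The comparison to focus on is whether non-beta survival stays near vehicle while beta-cell survival falls. Even a selective dose may leave some beta cells, so report the remaining number alongside your secretion data.

If both populations drop, go lower, below 0.5 mM if necessary. Start the glucagon experiments only with a dose that reduces beta cells and preserves the others.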